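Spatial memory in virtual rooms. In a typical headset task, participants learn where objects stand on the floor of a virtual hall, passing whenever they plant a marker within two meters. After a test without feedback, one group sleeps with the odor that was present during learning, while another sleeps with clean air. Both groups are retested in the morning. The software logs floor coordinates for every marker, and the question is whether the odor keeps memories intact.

Loose passing rules leave people remembering their own slightly displaced spots, and the odor presumably reactivates those. For each object, therefore, calculate the distance between evening and morning markers, sqrt((x2 − x1)² + (y2 − y1)²), and compare participants' means between groups. Distance from the true spot largely misses sideways movement, even with evening error as a covariate. First confirm, with groups pooled, that most participants' morning markers average closer to their evening markers than to the targets, and otherwise use accuracy. Report accuracy regardless, since stability is not correctness and the sensitivity gain remains tentative.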